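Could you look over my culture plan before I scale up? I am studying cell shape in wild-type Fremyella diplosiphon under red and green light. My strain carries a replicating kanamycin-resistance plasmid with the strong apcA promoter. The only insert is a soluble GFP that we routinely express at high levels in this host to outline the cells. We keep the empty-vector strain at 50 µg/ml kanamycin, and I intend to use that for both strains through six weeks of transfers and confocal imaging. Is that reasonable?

The antibiotic dose can influence how much protein a plasmid-bearing culture makes, probably because stronger selection favors cells with more copies. This becomes dangerous when the product is harmful in excess. With a shape regulator such as BolA, a strain may survive long term at only around a tenth of the empty-vector dose, and it may grow for a passage or two before lysing. Such constructs call for a downward titration followed through repeated transfers.

Your plasmid expresses only a marker that this host already tolerates at high levels. Although you are measuring shape, you are not overproducing anything that controls it, so I would go ahead with 50 µg/ml.

Prepare the same medium for both strains, acclimate replicate cultures to each light color, and transfer them on your normal schedule. Keeping full selection will help maintain the plasmid over the six weeks. Image at matched culture densities with fixed microscope settings, and use the empty-vector cells to establish how much pigment autofluorescence reaches the GFP channel.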